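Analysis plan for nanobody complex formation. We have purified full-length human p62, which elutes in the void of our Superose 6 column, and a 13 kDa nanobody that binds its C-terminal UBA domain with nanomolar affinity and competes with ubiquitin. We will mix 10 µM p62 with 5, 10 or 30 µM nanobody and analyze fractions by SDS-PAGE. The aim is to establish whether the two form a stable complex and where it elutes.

Ordinarily we would seek the complex in the void, but that assumes binding only adds mass. A UBA nanobody can dismantle p62 oligomers despite an intact PB1 domain, making the complex elute much later. We will therefore run each protein alone, plus assembly-defective p62 K7A/D69A, and collect continuously from the void through free nanobody. Fractions at and slightly before the mutant's position take priority. Full-length p62 reappearing there with nanobody indicates disassembly, which we will confirm by negative-stain electron microscopy. Evidence for this effect concerns one nanobody, so ours could preserve assembly.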